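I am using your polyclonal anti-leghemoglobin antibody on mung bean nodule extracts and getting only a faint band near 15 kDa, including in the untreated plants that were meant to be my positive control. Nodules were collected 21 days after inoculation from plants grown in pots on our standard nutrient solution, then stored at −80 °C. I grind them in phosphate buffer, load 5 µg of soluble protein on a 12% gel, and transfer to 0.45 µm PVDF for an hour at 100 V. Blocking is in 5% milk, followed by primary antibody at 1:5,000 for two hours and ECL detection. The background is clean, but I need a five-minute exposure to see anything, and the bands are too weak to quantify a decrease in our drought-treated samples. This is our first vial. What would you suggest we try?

The likeliest cause is that leghemoglobin, being small, is passing through the membrane. We suggest these changes:

- Use 0.2 µm PVDF and transfer for 30 minutes at 100 V in cold buffer with 20% methanol and no SDS.
- Load 5, 10 and 20 µg on a 15% gel to find the linear range.
- Incubate with primary at 1:1,000 overnight at 4 °C.

Stain with Ponceau before blocking, as leghemoglobin from pink nodules should be prominent. If your nodules were pale, check the nutrient solution, because several millimolar nitrate suppresses leghemoglobin. A strong stained band with weak ECL instead suggests limited mung bean cross-reactivity or a weak reagent. In that case, try fresh secondary and substrate, and send us the lot number and images if it stays faint.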